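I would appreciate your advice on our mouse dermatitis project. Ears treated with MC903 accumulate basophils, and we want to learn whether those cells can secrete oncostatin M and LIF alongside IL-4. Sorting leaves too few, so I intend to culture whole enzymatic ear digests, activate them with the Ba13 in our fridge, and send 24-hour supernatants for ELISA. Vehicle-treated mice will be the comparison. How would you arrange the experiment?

I would build it around MAR-1, an antibody to FcεRIα, and keep Ba13 as a comparison. In digested lung, Ba13 at 1 µg/mL can make competent basophils appear inactive although they express its target's transcript, while MAR-1 induces all three cytokines without priming. Experience varies between laboratories and skin may differ, so treat your first run as a test.

Distribute one million cells per well in 200 µL DMEM with serum. Give each treatment group its own medium, isotype, MAR-1 and Ba13 wells, with antibodies at 1 µg/mL, because inflammation can shift basal release.

Make 3 hours your main harvest and use separate wells for 24 hours. In lung, waiting a day raises background and loses the LIF signal.

Look first for IL-4 above isotype. If MAR-1 produces it and Ba13 does not, continue with MAR-1.

Skin also contains many mast cells, which respond to MAR-1, and the antibody binds some Fcγ receptors. Count both cell types by flow cytometry, and include a basophil-depleted digest before crediting basophils with the secretion.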